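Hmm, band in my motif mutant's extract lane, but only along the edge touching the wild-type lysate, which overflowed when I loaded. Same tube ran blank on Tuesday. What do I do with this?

That's almost certainly spillover from the wild-type lysate. Protein that was really in your sample should span the lane, whereas this hugs the side where the well overflowed, and the same tube was blank on Tuesday.

Keep the image, note the overflow, and don't score or quantify that lane. If this was just a routine check and Tuesday's positive control worked, carry on with Tuesday's result. There's no reason to remake the extract or doubt the strain.

If you need a figure or a number, rerun the same tube. Put a lane of 1x sample buffer between the lysates and extracts, load the mutant first and the wild-type lysate last, and fill the wells no more than about two thirds. Gel-loading tips help, as does diluting the lysate. If it was stringy and dragged out of the well, sonicate it briefly and spin it before loading.

Only a full-width band on that rerun would change my mind. In that case, make a fresh extract, since the tube could have been contaminated since Tuesday, and probe it for a cytoplasmic marker as well.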